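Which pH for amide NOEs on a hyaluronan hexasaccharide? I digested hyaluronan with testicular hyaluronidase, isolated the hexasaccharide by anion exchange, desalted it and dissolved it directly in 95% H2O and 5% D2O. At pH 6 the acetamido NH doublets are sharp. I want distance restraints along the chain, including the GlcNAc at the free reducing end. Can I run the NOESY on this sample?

Amide NOEs arise when an NH stays on its nitrogen long enough to transfer magnetization to nearby protons, and pH 6 allows that here. The choice gets harder after reductive amination with 2-aminobenzoic acid. Seeing the resulting aniline NH alongside the opened residue's amide calls for screening up to about pH 10. Your hexasaccharide has a free reducing end, so there is no aniline proton to preserve, and base could epimerize or degrade it. Keep the sample at pH 6 and run the NOESY with your normal water suppression.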